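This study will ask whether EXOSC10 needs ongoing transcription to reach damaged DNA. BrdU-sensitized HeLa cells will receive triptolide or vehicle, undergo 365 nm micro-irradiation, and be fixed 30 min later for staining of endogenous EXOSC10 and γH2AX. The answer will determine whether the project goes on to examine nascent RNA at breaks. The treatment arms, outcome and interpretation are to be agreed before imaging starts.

Both arms will receive 40 nM actinomycin D for the hour preceding irradiation. Vehicle alone would be a poor reference, because EXOSC10 in HeLa cells is heavily nucleolar, and a loss of stripes is hard to measure when they are indistinct to begin with. The pretreatment redistributes the protein to the nucleoplasm and brings out its stripes.

The test arm will also receive 10 µM triptolide for the final 30 min, and the reference arm will receive its solvent. Actinomycin D will stay at 40 nM, which mainly targets RNA polymerase I. A dose that blocked polymerase II would suppress recruitment in the reference itself.

The outcome will be the percentage of γH2AX stripes containing EXOSC10, from 20–30 cells per preparation. Beforehand, a pilot with and without actinomycin D, imaged identically, will check that our setup needs the drug and that it improves stripes without elevating γH2AX. We will not treat the percentages as estimates for untreated cells.

If triptolide reproducibly lowers the percentage against the matched reference, we will proceed to the nascent RNA work.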